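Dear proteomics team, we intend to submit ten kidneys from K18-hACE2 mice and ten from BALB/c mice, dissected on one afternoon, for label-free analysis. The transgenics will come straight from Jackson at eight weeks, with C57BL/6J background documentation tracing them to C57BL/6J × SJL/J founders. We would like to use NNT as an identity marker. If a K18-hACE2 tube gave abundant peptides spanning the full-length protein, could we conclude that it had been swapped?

Dear colleagues,

Your check relies on a marker being absent from one group, with ancestry as the only evidence of absence. A line that starts as a hybrid may retain variants that its adopted strain lacks. Wherever that happens, correctly labelled samples fail the identity test.

BALB/c has intact Nnt and pure C57BL/6J has a deletion, so the marker should separate those two. Jackson-derived K18-hACE2 mice, however, can carry the intact allele, probably because of how the line began. It can be present in a whole cohort, so you might throw away all ten good samples. NNT peptides alone would not demonstrate a swap.

Please establish each animal's Nnt genotype before deciding what its kidney ought to contain, even with direct shipment and complete documents. Take an ear punch before dissection day, label it by animal, and run a PCR that distinguishes both alleles. Enter the result in its own column, apart from supplier and background.

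We would expect full-length NNT in any carrier. That genotype excludes pure C57BL/6J, although it does not tell you which strain supplied the allele. Reserve the suspicion of a swap or carry-over for full-length NNT in a confirmed deletion homozygote, and follow it up by genotyping the remaining kidney against that animal's ear punch.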